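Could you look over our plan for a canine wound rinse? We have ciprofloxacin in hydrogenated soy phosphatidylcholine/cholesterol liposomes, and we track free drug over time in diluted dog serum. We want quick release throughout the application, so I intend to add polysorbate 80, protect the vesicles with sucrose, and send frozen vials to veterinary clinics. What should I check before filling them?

Keep this product liquid, using 0.2–0.4% polysorbate 20 under hypotonic conditions. Polysorbate 80 makes these liposomes agglomerate when frozen, and sucrose will not rescue them. Polysorbate 20 and Brij 30 tolerate freezing, but chiefly give you more drug free at the outset. Whatever stays inside crystallizes and comes out about half as fast as from unfrozen vesicles, defeating your purpose.

If frozen shipping is unavoidable, test-freeze a few vials, reject any with deposits, and measure initial free drug separately from later release. The evidence is narrow, so confirm this in dog serum.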